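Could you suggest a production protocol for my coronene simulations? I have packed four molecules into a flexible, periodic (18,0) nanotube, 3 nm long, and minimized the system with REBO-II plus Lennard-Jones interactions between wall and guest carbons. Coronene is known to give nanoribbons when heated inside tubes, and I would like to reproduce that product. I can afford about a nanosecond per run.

Spend your budget on calibrating the C–H bond. Left unchanged, it keeps coronene's rim covered and prevents fusion, even at 3000 K, above which the host becomes unstable. Weakened by 1 eV or more, it will probably leave too few edge hydrogens to hold a sheet open.

Edit only β in the attractive C–H term, B·exp(−βr). Replace 1.4344 with 1.54 Å⁻¹ for a bond of about 3.8 eV, and prepare companion jobs covering 1.50–1.57 at intervals of 0.01. Never delete detached hydrogen. Use NVT with 0.1 fs steps and 0.01 ps damping, ramp at 100 K/ps to 3000 K, stay there for 1 ns, and minimize.

Judge each job on three things together: plentiful hexagons, guest atoms averaging about 0.6–0.8 Å from their best-fit plane, and close to 0.3 bound hydrogens per guest carbon. Move β upward if hydrogen-rich pieces survive, and downward if bare edges close up.

Repeat your choice with fresh packings, whose influence is unknown. This reproduces a known product, so avoid drawing kinetic conclusions.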